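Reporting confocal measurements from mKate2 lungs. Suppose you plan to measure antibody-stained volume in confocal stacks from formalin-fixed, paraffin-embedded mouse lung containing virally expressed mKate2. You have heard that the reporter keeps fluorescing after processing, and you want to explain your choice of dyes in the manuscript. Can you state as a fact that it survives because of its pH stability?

State the survival as a fact, but offer pH stability only as one possible explanation. Suitable wording is: "mKate2 retains fluorescence in formalin-fixed, paraffin-embedded mouse lung, possibly owing to its pH stability." Your choice of dyes is justified whatever the cause.

1. Say where survival is established, so readers can judge how far it applies. It holds for virally expressed mKate2 in BALB/cJ bronchial epithelium, with 10% neutral buffered formalin, Clear-rite dewaxing and Zeiss filter set 45. Check the signal under your confocal settings, particularly after heat retrieval or prolonged fixation.
2. Give the reporter the detection window corresponding to Texas Red. This step matters most. Its excitation and emission peaks, near 588 and 633 nm, lie close to those of Alexa Fluor 594, at 590 and 617 nm. Ignoring autofluorescence, a shared window measures stained volume plus reporter volume above threshold, minus their overlap.
3. Begin with Alexa Fluor 647, excited near 640 nm, to move the antibody signal away from the reporter. Alexa Fluor 488 is an alternative in tissue with little green autofluorescence.
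4. Prepare sections with and without reporter by the complete protocol, including retrieval but omitting antibodies. Match processing and disease or treatment, because injured lung can have a different background.
5. Acquire both with the laser power, gain and detection windows planned for the experiment, and use the same threshold and display settings. A channel is usable when both stay below threshold. Reporter light shows up in the positive section alone, whereas signal in both calls for dealing with autofluorescence.
6. Stain new sections wherever both red signals are already present. Raising the threshold cannot distinguish similar intensities, and masking reporter cells can delete true target.

In the manuscript, justify the dyes by the surviving fluorescence and your controls, and keep the word "possibly" beside any mention of pH stability.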